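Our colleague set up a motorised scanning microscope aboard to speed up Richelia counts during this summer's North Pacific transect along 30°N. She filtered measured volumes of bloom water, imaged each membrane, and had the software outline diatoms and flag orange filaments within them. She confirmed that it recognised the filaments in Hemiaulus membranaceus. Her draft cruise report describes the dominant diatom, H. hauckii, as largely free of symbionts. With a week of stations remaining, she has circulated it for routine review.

Crush living H. hauckii cells gently on glass and look for the symbiont by its shape before reporting it absent. In these waters its Richelia can give off only red fluorescence, matching the host's chloroplasts, while the membrane optically masks it. Software searching filter images for orange can miss essentially the entire association. The H. membranaceus check offers no protection, because that host's symbionts remain orange on filters.

For the remaining stations, the procedure should be as follows.

1. Bring in a gentle net tow and mount the fresh catch in seawater on slides.
2. Select and count H. hauckii cells from numerous chains. Apply light pressure to the coverslip and work the contents apart, since whole cells show their trichomes only some of the time.
3. Make sure the emission optics pass red. Mark a host positive when it holds a red or orange trichome with a terminal heterocyst, and log the colour and heterocyst count. Reserve negatives for cells whose contents have spread, and log unreadable cells separately.
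4. Let the scanner continue to provide hosts per litre by species, along with orange Richelia in the other diatoms. The net provides ratios alone.
5. Compute heterocysts per litre as N × p × h, where N is H. hauckii cells per litre, p is positives divided by cells scored, and h is mean heterocysts per positive cell.
6. Derive uncertainty from differences among chains and tows, and note the assumption that p and h do not vary with depth.
7. At the next station and each change of water mass, compare scanned filters with intact and crushed cells on glass. Accept the automated symbiont counts where trichomes are orange and the preparations agree.

Simply retuning the scanner is unproven, because the field evidence comes from one region and does not show whether other optics or membranes would help. For stations already passed, the report should give H. hauckii abundance and describe its symbiont content as undetermined.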